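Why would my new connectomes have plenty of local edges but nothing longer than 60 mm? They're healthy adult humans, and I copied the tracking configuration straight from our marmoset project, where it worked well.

You have very probably inherited the marmoset maximum streamline length. A 60 mm cap suits a brain that small, but many human tracts run well beyond 100 mm. Raise it to about 250 mm and rerun the tracking, because discarded or truncated streamlines cannot be recovered from the existing output.

To confirm, plot a histogram of streamline lengths from the raw tractogram, then work through these in order.

1. A hard stop at 60 mm means the cap is responsible. In MRtrix, tckinfo shows the settings used, and you change it with -maxlength in tckgen. If 60 appears nowhere in your configuration, look for a step limit, since 600 steps of 0.1 mm has the same effect.

2. A gradual tail that dies out early suggests that other marmoset settings are stopping the tracking. Restore your software's defaults for step size, angle and stopping threshold. For iFOD2 in MRtrix, a step of half a voxel, a 45 degree angle and a cutoff of 0.05 to 0.1 are sensible. Also check that the tracking mask covers all the white matter.

3. Long streamlines in the tractogram but no long edges in the matrix mean they are being lost afterwards. Overlay the parcellation on the diffusion image, allow an endpoint search radius of 2 to 4 mm, and inspect the matrix before any length filtering or thresholding, since long connections tend to be weak.

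Even if the cap explains it, I would rebuild the configuration from a standard human pipeline, because minimum length, seeding and tissue templates may also be tuned for marmosets. Anatomically constrained tracking with a minimum length of 5 to 10 mm, about 10 million streamlines and SIFT2 weighting is a good starting point.

Before rerunning everyone, try one participant with 100,000 streamlines. You should see lengths extending past 150 mm, with the arcuate, corticospinal and callosal fibres reaching cortex. Then regenerate the matrices and anything you calculated from them.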